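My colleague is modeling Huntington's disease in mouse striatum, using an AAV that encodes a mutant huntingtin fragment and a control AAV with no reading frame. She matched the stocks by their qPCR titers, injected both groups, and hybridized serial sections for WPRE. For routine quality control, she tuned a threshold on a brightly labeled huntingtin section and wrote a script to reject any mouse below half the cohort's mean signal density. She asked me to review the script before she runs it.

The rejection rule should go, because it is likely to discard well-injected controls. A coding transcript usually fills the cell with signal. One without an open reading frame tends to give weaker, scattered puncta, probably because it is held in the nucleus or degraded sooner. She cannot rely on huntingtin toxicity to even things out, since a coding vector can remain brighter despite killing neurons and being given at the lower dose.

I recommend these revisions.

1. She should retiter both stocks by droplet digital PCR and use those values to match future doses. Titers from qPCR can differ from them about twofold.
2. Her analysis plan should state that dim, punctate controls are compatible with equal delivery. It should neither require equal density nor scale outcomes by it.
3. She should reset the threshold on pilot control sections and uninjected striatum so that lone puncta register. Her current setting may miss transduced control cells altogether.
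4. The script should trace the territory containing labeled cells across the series and divide its area inside the striatum by total striatal area. Positive-pixel area is no substitute, as filled cells contribute more pixels.
5. She should record each construct's cellular pattern at high magnification with a nuclear counterstain, and compare density only among mice given the same construct.
6. To claim equal delivery quantitatively, she needs vector DNA from striata collected before degeneration starts.

A control with faint dots across the striatum can then pass, while missing or off-target label calls for a look at the injection or assay. A higher control dose should widen the territory, but adding vector just to match brightness risks gliosis.

The expected pattern has little direct evidence behind it, and applying it to mouse striatum is an extrapolation that step 5 will test. The threshold, coverage and DNA steps are sensible precautions that have not been validated.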